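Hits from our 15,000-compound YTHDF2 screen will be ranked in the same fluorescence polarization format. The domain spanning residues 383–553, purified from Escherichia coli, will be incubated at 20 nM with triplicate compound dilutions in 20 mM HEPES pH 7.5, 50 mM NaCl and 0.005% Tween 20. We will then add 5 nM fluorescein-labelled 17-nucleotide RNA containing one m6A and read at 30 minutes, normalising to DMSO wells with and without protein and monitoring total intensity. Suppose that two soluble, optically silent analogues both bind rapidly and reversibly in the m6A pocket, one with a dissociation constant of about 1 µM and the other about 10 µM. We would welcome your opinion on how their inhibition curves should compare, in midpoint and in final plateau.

I will follow the labelled RNA, since polarization reports how it divides between free and bound states. For 20 nM protein to give a useful window, the probe's dissociation constant must be in the tens of nanomolar or thereabouts. Taking 30 nM as a rough example, about 40% starts out bound. Micromolar compound is barely depleted by the protein, so both analogues are far from the tight-binding limit that would compress their midpoints. Rapid binding, with the compound added first, should also make 30 minutes sufficient.

Where does the RNA go when the pocket is occupied? It could remain attached through its backbone or fluorescein, especially to a basic surface in only 50 mM NaCl. To leave a large residual signal, though, that attachment would have to approach the strength of m6A recognition. YTH domains generally prefer methylated RNA by an order of magnitude or more. Weakening binding ten- to fiftyfold in my example leaves roughly 6% to 1% bound, corresponding to about 85 to 97% inhibition. Any such residue should be similar for two analogues filling the same pocket. An unmethylated labelled RNA would measure it approximately.

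The RNA could also be cut by nuclease carried over from E. coli, giving small fragments that mimic displacement. That would erode the protein-containing DMSO control too, so a stable window over 30 minutes would dismiss it.

I expect parallel curves with Hill slopes near one and midpoints about tenfold apart. Both midpoints should lie somewhat above the dissociation constants, at roughly 2 and 20 µM under my assumptions, because the RNA competes for the protein. Both should reach essentially the same plateau, at or near the protein-free value. If the series stops at 100 µM, the weaker analogue will have covered only about 85% of its fall against 98% for the stronger, which reflects an unfinished curve. Ranking by midpoint is sound.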